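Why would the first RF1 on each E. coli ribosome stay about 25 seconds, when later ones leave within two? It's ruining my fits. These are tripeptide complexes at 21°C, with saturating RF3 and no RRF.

Most likely, the first RF1 is waiting for a slow ribosomal activation step between peptide release and subunit rotation. Its physical basis is unknown, but RF3 doesn't accelerate it, and 25 seconds is reasonable for tripeptide complexes at 21°C. Without RRF, the ribosome stays on the stop codon, already activated, so later RF1 molecules leave quickly. Fit the two classes separately, allowing sequential steps for the first if its distribution is peaked.

The quickest check is to repeat at 30°C, where the first dwell should fall to a second or two. Control temperature closely.

To exclude slow chemistry or peptide departure, measure bulk hydrolysis and peptide release at 21°C. Both should take under a second or so. If hydrolysis is slow, overexpressed RF1 may be undermethylated at its catalytic glutamine, which coexpressing PrmC fixes. Puromycin pretreatment (about 1 mM for 10 minutes, then wash) is less decisive, since it may not trigger activation.

Start recording before injecting RF1 so you know which event is first, and check bleaching, which could make 25 seconds an underestimate. If you only need the off-rate of rebound RF1, simply fit the later events. For real termination, use the first, since adding peptide release time to the later dwells would underestimate the wait about tenfold.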